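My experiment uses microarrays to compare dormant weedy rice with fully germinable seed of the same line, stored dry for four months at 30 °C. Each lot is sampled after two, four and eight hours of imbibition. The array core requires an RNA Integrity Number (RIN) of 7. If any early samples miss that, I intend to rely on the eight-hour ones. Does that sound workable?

That fallback could fail, because the stored lot may miss the threshold at every time point. Such afterripening can reduce RIN from 8 or 9 to around 6 or 7, and the first hours of rehydration are unlikely to reverse it.

Lines may differ, so test both lots together at your first and last times. Then agree with the core on one labeling protocol suitable for RINs near 6. Retain consistently lower samples when dormant controls are intact. Report integrity as confounded with dormancy, since adjusting it away could remove real expression differences.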